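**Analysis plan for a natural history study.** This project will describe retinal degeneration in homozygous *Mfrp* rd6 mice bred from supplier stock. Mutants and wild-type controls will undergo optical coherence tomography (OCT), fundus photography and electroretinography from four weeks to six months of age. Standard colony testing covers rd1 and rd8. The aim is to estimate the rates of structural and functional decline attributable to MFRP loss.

**Eligibility.** Only offspring of parents shown to lack *Pde6b* rd10 will enter the primary analysis. We will Sanger sequence exon 13 in every breeder, read c.1678C>T on the coding strand, and require C/C. For other results, we will first try tested replacements, or outcross to recover rd6 homozygotes without rd10.

**Rationale.** Supplier-derived rd6 colonies can carry rd10, which escapes the exon 7 assay for rd1. Carrier pairs average one-quarter homozygous pups, and these lose the outer nuclear layer by six weeks, so pooling all mutants would overstate severity. How widespread the allele is in rd6 stocks is unknown, so we will test our own.

**Monitoring.** Scans at four and six weeks will flag detachment or severe thinning. OCT can find homozygotes but does not identify carriers, and white fundus spots will not count as evidence of a clean line. Severe outliers will have exon 13 sequenced, followed by tests for other known alleles if they are not T/T.

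**Estimation.** We will model thickness and response amplitude by strain and age in eligible animals, accounting for litter and repeated measurements.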